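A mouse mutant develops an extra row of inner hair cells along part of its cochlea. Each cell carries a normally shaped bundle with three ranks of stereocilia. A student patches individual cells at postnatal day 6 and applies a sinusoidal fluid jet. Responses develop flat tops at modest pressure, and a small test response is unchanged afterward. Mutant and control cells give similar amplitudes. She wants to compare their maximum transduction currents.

**Question 1. When can a sinusoidal jet give a misleading maximum?**

It can mislead when an individual bundle has extra, thickened or crowded stereocilia rows. Gentle flow may understimulate some rows, whereas strong flow can separate them. In that case, one places an excitatory step between two safe bursts and compares their responses.

**Question 2. Does this mutant's extra row create that difficulty?**

No, because it is a row of whole cells. The bundle on each patched cell is built normally, so there is no reason to expect poorly recruited stereocilia. The flat tops support saturation, and the unchanged test response indicates that it was reached without injury. The sinusoid alone is sufficient.

**Question 3. How should she finish the comparison?**

She should average the peak-to-peak current over the saturated cycles for each cell, then compare genotypes at matched cochlear position and holding potential, accounting for cells that share an animal. If the values are similar, she can report no detectable difference in maximum current per cell, together with a confidence interval.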